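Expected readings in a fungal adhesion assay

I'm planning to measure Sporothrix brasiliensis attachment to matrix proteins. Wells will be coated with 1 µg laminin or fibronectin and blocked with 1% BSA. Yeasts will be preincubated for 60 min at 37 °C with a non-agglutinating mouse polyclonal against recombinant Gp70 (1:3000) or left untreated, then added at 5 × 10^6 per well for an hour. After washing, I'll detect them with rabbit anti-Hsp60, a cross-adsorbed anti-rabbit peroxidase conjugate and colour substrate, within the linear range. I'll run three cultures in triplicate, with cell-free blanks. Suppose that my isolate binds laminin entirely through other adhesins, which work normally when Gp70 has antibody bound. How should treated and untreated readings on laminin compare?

The comparison is between antiserum and no treatment, with no preimmune serum group, so the treated yeasts also meet other mouse proteins and unrelated antibodies. In principle, these could coat the cells and reduce attachment regardless of Gp70.

At 1:3000, however, there is very little of them. Even whole serum would contribute only roughly 20 µg/mL of total protein, mostly albumin, and a few µg/mL of IgG at most. To lower the reading, something in that mixture would have to bind tightly to the laminin adhesins and cover a substantial share of them. Weak, nonspecific adsorption at this concentration is unlikely to do that, and there is no reason to expect high-titre antibodies to those adhesins in mice immunised with recombinant Gp70. You have also specified that they work normally when Gp70 has antibody bound.

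Detection should be equivalent too. The antibody does not agglutinate the yeasts, they are detected through a different protein, and the cross-adsorbed conjugate should ignore the bound mouse IgG. Within the linear range, equal attachment will therefore give equal colour.

Treated and untreated readings on laminin should be essentially the same, with both clearly above the cell-free blanks. Expect the treated value to be about 100% of the untreated value, within the scatter of your three cultures, because blocking Gp70 removes nothing that this isolate uses to bind laminin.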